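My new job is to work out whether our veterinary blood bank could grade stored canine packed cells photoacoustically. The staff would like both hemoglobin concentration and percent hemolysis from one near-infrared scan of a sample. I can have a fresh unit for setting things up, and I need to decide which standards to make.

Spun lysate is the tempting standard. In human suspensions in vitro, it lowers apparent hemoglobin, T, roughly one for one, so 1 − T/T0 against unlysed cells estimates its share. But spinning could discard hemoglobin, and my stored dog cells lose none that way.

I'll first compare intact cells with a 30% unspun freeze-thaw mixture, confirming equal hemoglobin by a fully lysing assay. A 30% saline dilution must lower the signal. If lysate does too, I'll assay hemoglobin chemically and try unspun lysis standards, validated against free hemoglobin. Otherwise, I'll keep the hemoglobin calibration up to 30% lysis and grade hemolysis from supernatants.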